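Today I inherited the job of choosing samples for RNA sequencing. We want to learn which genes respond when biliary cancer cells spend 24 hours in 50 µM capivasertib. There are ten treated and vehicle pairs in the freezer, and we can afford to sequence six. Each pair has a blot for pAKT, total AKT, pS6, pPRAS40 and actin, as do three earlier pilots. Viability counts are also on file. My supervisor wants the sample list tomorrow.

The gene list will depend on what I call a good batch. Picking the pairs with the best-matched total AKT bands would look tidy, but sustained exposure to this ATP-competitive drug can reduce AKT protein. I might select the weakest treatments and understate the transcriptional response.

I'll start with the pilots, calculating treated band/actin divided by vehicle band/actin for every target. From those values and the vehicle scatter, I'll fix cutoffs that admit treated pilots and reject one vehicle compared with another. A frozen pair is eligible if pS6 and pPRAS40 are down and actin is even. Total AKT may be lower or unchanged. If everything fades together, I need to check loading, degradation and the viability counts.

I expect pAKT to climb, though the pilots will settle that. Ranking by pAKT/total AKT would mislead me, since losing half the AKT doubles that number by itself.

If more than six pairs qualify, I'll draw six at random. I'll also note that these blots cannot prove that every expression change at 50 µM comes through AKT.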